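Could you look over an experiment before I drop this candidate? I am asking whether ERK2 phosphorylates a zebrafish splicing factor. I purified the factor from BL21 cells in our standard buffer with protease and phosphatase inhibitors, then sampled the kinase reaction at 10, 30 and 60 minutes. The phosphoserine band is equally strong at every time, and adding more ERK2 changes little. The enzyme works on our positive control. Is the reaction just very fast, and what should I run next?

The band may have been there before you added ERK2. E. coli kinases can modify serine, threonine and tyrosine on foreign proteins that have no kinase domain, and your inhibitors may preserve that phosphate. This could mimic a reaction or conceal one. Evidence on its frequency is thin, so check directly.

1. Blot untreated factor from the same batch, examining every band. Submit it for mass spectrometry, allowing phosphate on all three residues. If it is clean, try shorter times with ordinary controls.

2. Assay with gamma-labelled radioactive ATP, which leaves old phosphate invisible. Include no-substrate, no-kinase and inactive-ERK2 tubes.

3. If you must use antibodies, divide each unsaturated signal by substrate amount and subtract the no-kinase value. Trust only a repeatable gain requiring ATP and active ERK2.

4. Do not assume phosphatase gives you a blank, since genuine signal can resist it. Reblot after treatment, and remove or inhibit it before adding kinase.

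5. Map treated and untreated aliquots together. Pursue only sites that appear or grow, and test whether mutating them lowers fresh labelling.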